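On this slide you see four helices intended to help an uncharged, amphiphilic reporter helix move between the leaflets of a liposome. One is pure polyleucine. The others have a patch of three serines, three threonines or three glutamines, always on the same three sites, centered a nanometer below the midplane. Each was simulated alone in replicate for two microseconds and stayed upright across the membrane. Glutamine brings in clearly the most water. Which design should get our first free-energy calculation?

A hasty answer would throw out a perfectly useful ranking, on the grounds that water can miss a good helper. Ask yourselves when that happens. It happens when some candidates bury their polar groups more deeply than others. Groups at the very center clear away lipid tails and stay fairly dry, so they help more than their hydration suggests, and you have to count the core tails to see it.

Now look at where our patches are. They occupy the same three sites, a nanometer down. We changed only the chemistry, and for that comparison more water generally goes with a lower barrier. So we start with glutamine.

To put a number on it, take a cylinder around the helix with a radius of 2.5 nanometers, reaching 2.0 nanometers to either side of the midplane. Average the water beads inside, subtract the polyleucine value, and attach the replica error. Inspect the lower leaflet on its own too.

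Different groups have had mixed success with these predictions, so test ours by also calculating the barrier for a drier design.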